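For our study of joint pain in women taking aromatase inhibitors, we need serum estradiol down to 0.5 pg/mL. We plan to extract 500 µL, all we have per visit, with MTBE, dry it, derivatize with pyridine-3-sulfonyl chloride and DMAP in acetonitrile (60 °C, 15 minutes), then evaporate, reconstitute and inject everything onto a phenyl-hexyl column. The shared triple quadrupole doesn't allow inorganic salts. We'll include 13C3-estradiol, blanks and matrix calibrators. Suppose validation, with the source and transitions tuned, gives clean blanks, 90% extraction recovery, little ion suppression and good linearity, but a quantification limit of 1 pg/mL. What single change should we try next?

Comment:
We need a factor of two, and the obvious places have little to give. The serum is all used, the whole extract is injected, and perfect extraction would add only 11%. With clean blanks and little suppression, further cleanup is unlikely to repay its losses. Ammonium fluoride with underivatized estradiol is excluded by the instrument rule. A narrower column might help, but it would complicate injecting everything and could mean replumbing a shared system.

What we haven't measured is how much estradiol becomes the molecule we monitor. Extraction recovery doesn't tell us, and 13C3-estradiol undergoes the same reactions as the analyte, so a consistently poor yield would still give excellent ratios and linearity.

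There is reason to doubt that yield. Sulfonyl chlorides usually tag estrogens in aqueous bicarbonate and acetone, where the phenolate reacts quickly, the 17-hydroxyl barely reacts, and water destroys the spare reagent. We have kept the familiar time and temperature but are using acetonitrile and DMAP, a nucleophilic catalyst good at sulfonylating alcohols. With an enormous reagent excess, we risk tagging both hydroxyls, and the 17-sulfonate could then eliminate during heating or evaporation. Our transition from the singly tagged ion at m/z 414 would miss those products. A more basic tag might ionize better, but it would need fresh tuning and could suffer the same side reaction.

So we'll replace DMAP with diisopropylethylamine and leave everything else alone. It should still promote reaction at the phenol while doing much less for the hindered alcohol, and it is volatile and adds no inorganic salt. We'll run both bases side by side on spiked serum extracts, comparing absolute peak areas because the internal standard ratio would hide any gain, and include one concentrated standard to look for the doubly tagged ion at m/z 555. We think some loss is likely, but give only about even odds that it is large enough for this change to reach 0.5 pg/mL. Finding out should take a day.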